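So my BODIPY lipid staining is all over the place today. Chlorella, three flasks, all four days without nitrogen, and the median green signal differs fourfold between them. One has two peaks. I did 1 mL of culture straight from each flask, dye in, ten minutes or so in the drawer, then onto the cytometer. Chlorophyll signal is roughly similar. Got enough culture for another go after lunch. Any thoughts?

My best bet is uneven staining. Equal volumes can contain quite different cell numbers, which changes the dye available per cell, and starved Chlorella has a tough wall, so two peaks could be cells that did and didn't take it up.

After lunch, I'd do this:

1. Swirl and count each culture, then pellet and resuspend at 1 million cells per mL in the same nitrogen-free medium.
2. Make one working stock and add BODIPY to about 1 µM, vortexing immediately because it precipitates in water. Keep DMSO at about 2% in every tube.
3. Stain duplicates for exactly 15 minutes in the dark, staggered to match acquisition, with an unstained tube per flask.
4. Gate on chlorophyll-positive singlets. Check this morning's files too, since a bright peak with greater pulse width suggests clumps.

If the medians converge, it was the staining. If the two peaks persist, look at that sample under the microscope. Dim cells with visible droplets mean poor dye entry, so try 5 to 10% DMSO or longer staining. Very bright cells with little chlorophyll may be dying and leaky. If the dim cells lack droplets, the difference is probably real, so check starting density, light and nitrate carryover.

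Should you have culture to spare, stain an equal mix of all three in one tube. Differences that vanish in shared dye were technical.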